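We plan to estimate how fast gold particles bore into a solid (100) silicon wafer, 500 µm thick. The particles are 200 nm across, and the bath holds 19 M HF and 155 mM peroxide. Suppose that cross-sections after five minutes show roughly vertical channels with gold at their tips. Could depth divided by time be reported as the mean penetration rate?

A single, fairly generous dose of the driving reagent invites caution, because overdriven processes can yield abundant activity of the wrong kind. Engineered tomato tissue given a regeneration inducer throughout its medium, for example, makes many embryo-like structures that never mature.

The etching counterpart occurs in ultrathin silicon on oxide. There, this much peroxide makes gold cut narrow sideways slits, probably because it meets a floor while oxidant is still abundant, and round pores require about 20 mM. Depth would then say little about the distance travelled.

This specimen, however, is silicon all the way down. No buried layer halts the particles, and ordinary bulk practice applies: HF makes up about 0.99 of the combined HF and peroxide, above the customary 0.7 for straight pores. The supposed cross-sections would agree with that. Keep the bath, measure the channel depths, divide by five minutes, and report the mean and spread for these conditions.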